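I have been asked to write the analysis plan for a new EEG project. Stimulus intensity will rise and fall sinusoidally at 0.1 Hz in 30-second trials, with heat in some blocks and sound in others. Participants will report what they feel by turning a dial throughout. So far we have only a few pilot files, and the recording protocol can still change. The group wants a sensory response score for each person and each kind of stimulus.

My habit would be to sum the stimulus frequency and its multiples, but the dial makes that unsafe. Tracking something this slow can itself add peaks at 0.2 and 0.3 Hz while leaving 0.1 Hz much the same. A sum would mix sensation with the task, so I will score the fundamental alone.

First, I need to request blocks with identical stimuli and no dial. I also need the high-pass cutoff at about 0.02 Hz or lower, so that the slow wave survives.

Next I will inspect the waveforms. Rising loudness can evoke deflections lasting 0.5 to 2 seconds, and their repetition can look like a slow rhythm in a spectrum. I will remove them the same way in every condition. Calling a trial s0, I take a 0.5-second moving mean to get s1. A 2-second median filter on s1, followed by a Gaussian of 1-second full width at half maximum, gives s2. I keep s0 − s1 + s2. I can adjust the windows to our deflections, provided they stay well below ten seconds.

I will fix the electrodes now as Cz and its neighbors, average referenced. For each trial I Fourier transform all three cycles, then average log power over trials to get L. The unpadded bins are 0.033 Hz apart, so the score is L(0.1) − [L(0.067) + L(0.133)]/2. From the trial phases φ at 0.1 Hz, I also calculate coherence, |mean(exp(iφ))|.

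Scores must exceed zero across participants, and coherence must beat a random-phase null. I expect heat to pass, but sound may fail. In that case I will write "no reliable response," however attractive the higher peaks are.

Finally, I will compare dial and no-dial blocks at each frequency, including 0.1 Hz, since the evidence that rating spares it is thin. I will admit a harmonic only if it persists without the dial, taking its size from those blocks.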